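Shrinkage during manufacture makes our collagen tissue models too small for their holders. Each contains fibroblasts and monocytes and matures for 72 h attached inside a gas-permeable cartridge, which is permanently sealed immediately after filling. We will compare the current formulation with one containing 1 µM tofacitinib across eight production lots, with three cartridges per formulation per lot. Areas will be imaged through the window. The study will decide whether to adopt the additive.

We will compare the two formulations directly, with drug or matched vehicle included at filling. Dosing only at the outset is a problem when the aim is to decide whether a pathway drives contraction, because an inhibitor that fails then may succeed a day later. These cartridges are sealed at filling, however, and the decision concerns the formulation. The initial dose is exactly the treatment that production would use, so its failure would be a true answer.

An analyst blind to formulation will measure each construct after setting and at 72 h. Shrinkage will be calculated as 100 × (1 − final area / initial area). Leaking cartridges will be excluded and counted by group.

We will average replicates within each lot and analyze the eight differences with a paired t test and a 95% confidence interval. Adoption will require reduced shrinkage, a fit to the holder, and passing the existing viability and function tests. Otherwise, we will reject this formulation without drawing conclusions about whether contraction involves JAK signaling.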